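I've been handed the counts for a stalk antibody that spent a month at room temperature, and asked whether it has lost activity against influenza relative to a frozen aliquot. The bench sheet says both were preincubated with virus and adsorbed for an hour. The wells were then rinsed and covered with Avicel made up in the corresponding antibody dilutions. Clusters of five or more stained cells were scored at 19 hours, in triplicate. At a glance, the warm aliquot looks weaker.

The rinse makes me pause. When the thing being counted is a cluster, a stalk antibody may do most of its work after entry, by holding back spread. If it is washed out and never replaced, perfectly good material can look around tenfold less potent, and I would want new plates before quoting an EC50.

But the Avicel was made up in the matching dilutions. Both aliquots were therefore present for the whole period of focus growth, and the five-cell minimum lets blocked spread register as inhibition. The rinse cost nothing, and I can analyze these counts in the ordinary way.

For each well I'll take 100 × (1 − treated foci / untreated foci), then fit inhibition against log concentration and check that both curves cross 50% within the tested range. I'll divide the warm aliquot's EC50 by the frozen aliquot's and put a confidence interval on that ratio. If it lies clearly above one, I'll report a loss of activity in storage, noting the continuous exposure and the scoring rule.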